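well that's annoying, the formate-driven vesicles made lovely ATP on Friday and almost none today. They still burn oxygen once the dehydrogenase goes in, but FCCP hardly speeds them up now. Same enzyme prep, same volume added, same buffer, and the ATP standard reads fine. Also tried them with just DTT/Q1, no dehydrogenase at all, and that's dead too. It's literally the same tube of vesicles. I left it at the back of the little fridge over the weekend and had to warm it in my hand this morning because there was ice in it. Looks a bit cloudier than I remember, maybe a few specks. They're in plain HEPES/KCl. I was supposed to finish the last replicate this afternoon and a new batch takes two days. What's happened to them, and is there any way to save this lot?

They almost certainly froze. Without cryoprotectant, ice ruptures and aggregates vesicles, hence the specks. Respiration that barely responds to FCCP suggests they now leak protons, and the DTT/Q1 failure clears the dehydrogenase.

This lot won't give a valid replicate, so start a new batch today. For pilot work, you could spin out the specks briefly, extrude through 200 nm and retest FCCP stimulation and ATP synthesis. They may reseal, but protein content and orientation can change, and freezing may also have damaged the synthase.

Keep the new vesicles at 4 °C, away from the fridge's back wall, and use them within a day or two. Try snap-freezing a spare aliquot with 10% glycerol to see whether you can keep backups.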